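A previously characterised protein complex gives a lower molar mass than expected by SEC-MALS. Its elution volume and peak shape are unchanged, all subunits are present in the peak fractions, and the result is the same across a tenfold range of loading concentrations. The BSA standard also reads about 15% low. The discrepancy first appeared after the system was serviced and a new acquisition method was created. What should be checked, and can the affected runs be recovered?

This is almost certainly a calibration or method error, since BSA is also low and the chromatography is unchanged. The runs should be recoverable by reprocessing the raw data.

Compare the new method with a pre-service file, in this order:

1. Check the light-scattering calibration constant, which scales mass directly. A new method may have loaded a default, and work on the cell or laser may have invalidated the old value.
2. Check the concentration settings: dn/dc (about 0.185 ml/g for protein), the RI calibration constant and, if using UV, the extinction coefficient and path length.
3. Confirm that the solvent is aqueous (refractive index about 1.33) and the wavelength is correct.
4. Redo normalisation, interdetector delays and band broadening on the BSA monomer, especially if tubing was changed.

To locate the fault quickly, compare old and new BSA runs at the same load. A calculated eluted amount about 18% higher implicates the concentration measurement, whereas an unchanged amount points to light scattering. If the settings match, recalibrate with filtered toluene or ask the engineer to.

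Once BSA monomer reads within about 5% of 66.4 kDa, apply the corrected settings to copies of the affected runs and save a new template. Failing that, multiply the masses by 66.4 divided by the measured BSA mass from the same session, and report them as BSA-calibrated.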